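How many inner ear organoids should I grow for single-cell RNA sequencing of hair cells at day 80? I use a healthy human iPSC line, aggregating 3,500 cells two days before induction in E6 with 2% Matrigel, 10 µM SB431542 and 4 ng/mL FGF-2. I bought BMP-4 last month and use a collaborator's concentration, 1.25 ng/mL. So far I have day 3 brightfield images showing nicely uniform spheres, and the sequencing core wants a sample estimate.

Your estimate depends on whether you are inducing otic tissue, and uniform spheres cannot tell you that. BMP-4 preparations differ greatly in activity, so your collaborator's dose might be as much as sixteenfold too low. That figure is anecdotal, but it shows how widely to search. Settle the dose by epithelial thickness before budgeting.

1. Start aggregates with your own BMP-4 at 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL.

2. Take brightfield or phase contrast pictures of about ten per dose on day 3. Any later, many lines become too dense to read.

3. Measure across the outer epithelium at three positions. Average within each aggregate, then within each dose. You can measure your existing pictures this way too.

4. Use the dose with the mean nearest 36 µm. This is the key decision. A range of 30 to 42 µm is reasonable, although it is not a validated cutoff.

5. Refine if necessary. BMP-4 thins the layer, so raise the dose at 50 µm and lower it at 25 µm.

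6. Around day 21, stain for vesicles expressing CDH1, TFAP2A, SOX10, SOX2 and SIX1. Other groups have had mixed outcomes with the thickness target, so this tests whether it works in your hands.

7. From about day 65, check for MYO7A-positive hair cells. Do not simply count vesicles, because older cultures also form ependymal ones, which express TTR and lack SOX10.

Keep concentrated BMP-4 in single-use aliquots at −80°C, replace it every six months and recalibrate with each new lot.

Even with good induction, expect only around a tenth of cells or fewer to be otic, with hair cells a subset of those. Use the hair cell abundance in your own stained organoids, allowing for dissociation losses, to give the core its estimate.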